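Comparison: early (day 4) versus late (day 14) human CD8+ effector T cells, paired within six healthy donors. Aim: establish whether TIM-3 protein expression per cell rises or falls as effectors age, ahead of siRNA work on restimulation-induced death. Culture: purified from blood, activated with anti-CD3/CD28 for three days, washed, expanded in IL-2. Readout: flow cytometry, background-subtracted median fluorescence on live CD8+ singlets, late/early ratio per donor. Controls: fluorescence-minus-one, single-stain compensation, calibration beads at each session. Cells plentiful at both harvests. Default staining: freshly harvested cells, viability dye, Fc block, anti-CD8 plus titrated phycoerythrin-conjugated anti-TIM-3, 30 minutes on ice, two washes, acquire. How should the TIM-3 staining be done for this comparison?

The comparison spans two sessions ten days apart, so instrument drift is an initial concern, but the calibration beads address it. Pairing handles donor variation, and fluorescence-minus-one subtraction handles the differing autofluorescence of early blasts and later, smaller cells. The antibody is titrated, and dead cells and Fc binding are dealt with. Cell size may contribute to a difference, but that is legitimately part of a per-cell measurement.

The remaining question is whether the stain measures the quantity named in the aim. Antibody applied to intact cells on ice reports surface TIM-3, whereas the aim concerns TIM-3 protein per cell. The late/early ratios for these agree only if a similar fraction of the protein is at the surface on both days.

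Nothing in the plan establishes that. TIM-3 can reside in intracellular compartments, and its surface level depends on delivery, internalisation and shedding. Day 4 cells are one day out of CD3/CD28 stimulation, while day 14 cells have spent eleven days in IL-2, so their trafficking could well differ. If late cells hold more of their TIM-3 inside, surface staining could fall while total protein stays level or rises. All six donors could show that fall, and none of the listed controls would expose the misreading.

This matters for the follow-up, because siRNA depletes the supply to both pools. Late cells could be dismissed as having little TIM-3 to knock down when they contain plenty. Cells are abundant, so measuring the total costs only a few more tubes, and retaining the surface stain would help distinguish redistribution from a change in abundance.

I recommend splitting each harvest into two aliquots, staining one by the default protocol and the other for total TIM-3. The second should receive viability dye, Fc block and anti-CD8, then be fixed, permeabilised and stained with the same phycoerythrin anti-TIM-3. Confirm beforehand, by titration on fixed, permeabilised cells, that the clone still stains specifically, and give this arm its own identically processed background control. Use the late/early ratio from the permeabilised aliquot to decide whether expression rises or falls, and report the surface ratio separately.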